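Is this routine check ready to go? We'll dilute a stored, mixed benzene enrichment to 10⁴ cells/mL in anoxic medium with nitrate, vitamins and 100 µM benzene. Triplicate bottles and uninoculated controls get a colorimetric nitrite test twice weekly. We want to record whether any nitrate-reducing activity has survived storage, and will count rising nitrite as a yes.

Best answer: You are using a community-wide signal, which misleads when it is attributed to just one contributor. Summed fungal "plant pathogens", for instance, can misrepresent the threat to a grass by including a fungus that probably lives on moss. In cultures like yours, early nitrite can likewise overstate benzene degradation, apparently because other organisms use the vitamins first.

That error requires a claim about benzene, though, and your question is whether anything still reduces nitrate. Nitrite made on any electron donor answers it. Run the check as written, and record a sustained rise above the uninoculated controls as surviving nitrate-reducing activity.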